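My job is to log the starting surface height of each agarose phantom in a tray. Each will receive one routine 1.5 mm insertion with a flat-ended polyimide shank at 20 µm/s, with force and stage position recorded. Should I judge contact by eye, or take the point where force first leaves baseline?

I'd be relying on force from a tool that ruptures its sample, and such signals mix breaking, squeezing and sliding. This flat end may well produce conical cracks, making force climb far faster than a sharp tip's straight cut would. Friction could steepen it too. Since labs disagree, explaining that climb would take crack imaging and a withdrawal measurement.

My number, though, is fixed at first touch, before anything cracks. Nothing later can move it, and every phantom starts undamaged. I'll use force onset, which is more repeatable than my eye, applying one threshold just above baseline noise and logging the stage position at the crossing.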